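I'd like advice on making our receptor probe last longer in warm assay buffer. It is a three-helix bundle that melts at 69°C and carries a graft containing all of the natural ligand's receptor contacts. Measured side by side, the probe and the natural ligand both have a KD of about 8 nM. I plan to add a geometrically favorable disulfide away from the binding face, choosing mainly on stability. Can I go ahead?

Yes, go ahead. Distant disulfides can sharply improve affinity when a folded bundle apparently holds its motif in the wrong position much of the time. The warning sign is binding weaker than the grafted contacts should allow. Your probe already matches the natural ligand with the same contacts, so there is probably little affinity to recover by surveying locations.

Choose a pair with a Cβ separation of about 3.5–4.5 Å and χ3 near ±90°. Confirm that the product is monomeric, run your routine binding check beside the parent, and judge it by survival in warm buffer.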